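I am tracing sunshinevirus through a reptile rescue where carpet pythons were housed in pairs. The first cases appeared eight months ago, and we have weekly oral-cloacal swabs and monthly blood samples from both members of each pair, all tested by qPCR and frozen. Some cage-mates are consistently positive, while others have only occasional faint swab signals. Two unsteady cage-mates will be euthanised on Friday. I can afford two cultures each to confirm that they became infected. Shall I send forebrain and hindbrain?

Send both of those to the histologist. In pythons infected for this long, the brain commonly has lesions without giving up any virus in culture, so you could spend all four cultures and confirm nothing.

Start with each snake's PCR history. Persistently positive swabs and blood indicate established infection, although blood can lag by weeks. Occasional faint swabs with negative blood may just be contamination from the other occupant.

For your first culture, retrieve the swab with the most viral RNA from that snake's sustained positive run, however early it was taken. Being able to pick the date is a real advantage over relying on Friday's sample. Have the laboratory vortex it, spin out debris, filter it through 0.45 µm and culture it on viper heart cells with antibacterial and antifungal cover. For the second, request a clarified homogenate of liver and kidney together.

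Ask for weekly passage, inspection for syncytia and supernatant qPCR, with uninfected snakes' samples as controls. This advice has a small evidence base, so retain another strong swab in case both fail. Negative organ cultures would not clear either animal.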